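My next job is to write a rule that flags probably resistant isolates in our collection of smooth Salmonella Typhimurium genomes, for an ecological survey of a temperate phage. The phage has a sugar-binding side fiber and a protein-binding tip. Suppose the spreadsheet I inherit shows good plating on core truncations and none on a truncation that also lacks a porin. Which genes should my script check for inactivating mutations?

The spreadsheet points toward the porin, but every mutant in it is rough and every isolate I must classify is smooth. Cutting back the core removes O-antigen too. For Gifsy-1 on Typhimurium, that opens an OmpC route and hides the smooth cell's need for the branch galactose. My phage may or may not behave likewise. If it does, a porin rule would flag sensitive isolates and miss resistant ones.

So I need some bench work before I code. My first request is a waaB deletion in the smooth parent, with a silver stain to show that O-antigen survives and a plasmid to complement it. My second is the porin deletion in that same parent. I also want adsorption measured on the truncations beside a full-core rough control, since plating could conceal a binding defect. Even then, waaB says nothing about main-chain sugars.

I will put waaB in the rule if its loss gives resistance that complementation reverses, and include the porin only if deleting it protects smooth cells.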